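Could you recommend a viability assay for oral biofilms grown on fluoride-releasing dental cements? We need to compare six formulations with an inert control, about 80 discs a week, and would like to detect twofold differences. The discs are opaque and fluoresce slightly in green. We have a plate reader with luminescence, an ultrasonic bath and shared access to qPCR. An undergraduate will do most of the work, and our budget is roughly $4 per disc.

I would use a luminescent ATP assay such as BacTiter-Glo on biofilm removed from the discs. It avoids their opacity and fluorescence, is easy to teach, and should cost roughly $2 to $3 per disc in duplicate.

Rinse the discs, then give them 30 minutes in fresh, buffered medium, since fluoride and acid can lower ATP without killing. Transfer each to 1 ml of PBS, vortex with glass beads for a minute, sonicate for five minutes in a fixed bath position and vortex again. Mix 100 µl with 100 µl of reagent in a white plate and read after five minutes alongside ATP standards.

Eighty discs allows ten per material plus sterile blanks. That should resolve twofold differences if the standard deviation is about 0.2 log or less, but repeat it over three independent weeks. In a pilot, spike ATP into extracts of each sterile cement to check for signal inhibition, and stain harvested discs to confirm removal. If you grow Streptococcus mutans with sucrose, also check each material's suspension under a microscope, since fluoride stress may bind cells more tightly to the matrix, leaving clumps that could pass for killing. If needed, sonicate all groups long enough to disperse the most resistant, checking that control viability holds.

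The alternatives suit different needs:

- Colony counts best separate fewer survivors from suppressed metabolism, so use them to confirm your leading formulations.
- Resazurin is cheaper and better if removal is uneven. Incubate intact biofilms and read the transferred liquid.
- PMA-qPCR is useful for species-level results, but its cost and labour suit only a subset.

Age all cements identically beforehand, because the initial fluoride burst can dominate the ranking.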